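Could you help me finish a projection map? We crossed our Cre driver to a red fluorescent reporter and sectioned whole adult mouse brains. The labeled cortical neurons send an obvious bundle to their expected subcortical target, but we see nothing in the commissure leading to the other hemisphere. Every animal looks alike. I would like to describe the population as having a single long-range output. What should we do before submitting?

Hold that claim until you have tried a stronger label. Your bundle shows that crowded axons are detectable, but the same reporter could miss a dispersed pathway altogether. More animals would only repeat the limitation.

Start by injecting 200 nL of AAV2-CAG-Flex-ArchT-GFP and allowing three to four weeks for expression. Keep it to one side, so that green fibers opposite must have traveled there. Try several source areas, include large injections, and record each outcome against injection size. Give little weight to negatives from small ones.

Next, make sure the green cell bodies are also red and sit only in the intended layer and hemisphere. Then work through serial sections of the commissure and the opposite cortex, starting with the matching area. You may find terminal branches without ever catching the crossing.

If both are empty, state which areas and volumes you tested, and consider reconstructing single axons labeled with biotinylated dextran amine. Some reporter negatives do hold up. How often they fail is poorly known, and this comparison will test yours.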